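Five genes of a bile acid pathway can all appear in stool from a short bowel patient who has almost none of its products. Bacteria without the pathway probably contribute similar genes. Agreement among tests adds little when the same impostor can pass them all, so a discriminating marker must decide.

**Exercise**

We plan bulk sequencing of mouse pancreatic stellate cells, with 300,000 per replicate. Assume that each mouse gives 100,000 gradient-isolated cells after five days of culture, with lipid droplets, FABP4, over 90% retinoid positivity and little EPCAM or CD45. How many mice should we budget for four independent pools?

**Solution**

Dividing directly gives twelve, but treats five agreeing checks as proof of identity. As with the five genes, something else can satisfy them. Here it is mesothelium, which can be roughly a third of such cultures, with stellate-type fibroblasts only about half. Twelve mice would give mixed profiles, or too few cells after purification.

At 50,000 fibroblasts per mouse, budget six per pool, or 24 before sorting losses. These fractions are thinly supported, so refine them in a day-five pilot. Count SCA1-positive fibroblasts and GPM6A-positive mesothelium among all nucleated cells, and compare Msln and Upk1b with Dpt by qPCR. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells, and set the final mouse number from the recovered yield.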